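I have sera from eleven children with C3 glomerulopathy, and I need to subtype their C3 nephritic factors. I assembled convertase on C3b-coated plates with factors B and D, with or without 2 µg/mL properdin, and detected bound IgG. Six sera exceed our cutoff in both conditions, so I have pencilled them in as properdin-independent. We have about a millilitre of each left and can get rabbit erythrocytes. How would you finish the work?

Change those six entries to undetermined. Properdin-inhibited antibodies, which stabilize the convertase in serum only without properdin, often still bind above cutoff at 2 µg/mL.

Type all eleven by function. Mix each equally with normal serum, assemble convertases on rabbit erythrocytes under C5 blockade, and develop lysis in a second step. Run time courses with and without the properdin inhibitor Salp20, at 6.25 µg/mL of undiluted serum. Score once control lysis reaches background, around 30 and 40 minutes unblocked and 50 and 60 minutes blocked.

Divide mean lysis by that of matching pooled normal serum in the same run. Each condition's cutoff is the healthy donors' mean ratio plus three standard deviations, after checking for outliers.

Activity in both conditions means independent, activity only with properdin means dependent, and activity only under blockade means inhibited. Confirm by comparing how strongly purified IgG stabilizes in normal and properdin-depleted serum.

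For support, repeat your ELISA at zero and 0.5–4 µg/mL properdin, preferably extending higher. Inhibited antibodies should lose binding at lower concentrations than functionally typed independent references.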